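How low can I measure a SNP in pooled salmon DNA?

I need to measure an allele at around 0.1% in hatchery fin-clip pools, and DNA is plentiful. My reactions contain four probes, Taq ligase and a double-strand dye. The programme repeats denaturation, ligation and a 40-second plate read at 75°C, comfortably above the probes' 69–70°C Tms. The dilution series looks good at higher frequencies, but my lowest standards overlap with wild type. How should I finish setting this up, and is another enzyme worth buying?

In real-time ligase chain reaction, the enzyme is still active while the plate is being read. Even 5–10°C above their predicted Tms, probes probably bind briefly to wild-type DNA or each other and get joined. Those products amplify and bury your lowest standards. Ten seconds too many can cost about threefold in both detection and quantification, so tackle that 40-second read first.

1. Set the shortest read that gives dependable fluorescence, perhaps 15–30 seconds depending on the machine. Begin with about 6 seconds of ligation at 54°C.
2. Replace one probe on each strand with a shorter version melting at 65–67°C. Keep the other at 69–70°C and the joined product at least 10°C higher. Four long probes can make detection several times worse.
3. Amplify the region to PCR plateau to equalise input. Treat with exonuclease I and phosphatase, heat-inactivate, and dilute 100- to 400-fold. Set up ligations on ice.
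4. From a melt curve, pick the hottest read that leaves the product double-stranded. Try one-degree adjustments, since a slightly cool read can increase scatter.
5. Run frequency standards and about 25 wild-type samples per setting. Fit Ct = a + b × log10(frequency), and take the wild-type mean Ct, m, and standard deviation, s. Each limit equals 10^((m − k × s − a)/b), where k is 3 for detection or 10 for quantification. Keep the setting with the lowest values.
6. Test known mixtures of salmon genomic DNA. Estimated against true log frequency should have a slope near one and an intercept near zero.

Recalculate both limits from fresh runs whenever timing changes, because a straight, efficient standard curve can conceal rising background. Hold off on purchases, as Pfu ligase or gap filling may bring no gain, and gap filling can roughly halve efficiency.

The mechanism is inferred and the evidence is slim. Including your present programme in step 5 will show how much you actually gain.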